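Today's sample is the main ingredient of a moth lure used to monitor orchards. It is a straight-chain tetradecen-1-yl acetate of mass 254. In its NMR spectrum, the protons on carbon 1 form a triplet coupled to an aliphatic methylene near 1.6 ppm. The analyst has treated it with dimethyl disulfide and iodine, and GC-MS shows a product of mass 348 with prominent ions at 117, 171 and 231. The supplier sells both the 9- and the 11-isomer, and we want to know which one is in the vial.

Whenever you see an acetate and a double bond in the same chain, ask how far apart they are. If the oxygen is on the carbon next to the alkene, these reagents at room temperature mainly replace the acetate. You then get a pair of unsaturated thioethers, which would weigh 242 here, and their fragments locate only a three-carbon stretch.

Now look at our NMR evidence. Carbon 1 carries the acetate, and carbon 2 is a saturated methylene. This acetate is therefore not allylic, and we can proceed with the standard interpretation.

First, subtract the starting mass from the product mass. We get 348 minus 254, or 94, which means that two methylthio groups have added across one double bond and the acetate is still attached.

Second, find the complementary fragments. The adduct breaks between the two carbons that carry sulfur, and those are the carbons of the original double bond. Our pair is 117 and 231, because together they make 348.

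Third, decide which piece is which. Only the piece holding the acetate can lose acetic acid, which weighs 60. Since 231 minus 60 is 171, we assign 231 to the acetate end and 117 to the methyl end.

Fourth, count carbons. A methyl-end fragment with k chain carbons weighs 14k + 47. For 117, k is five, so that piece covers carbons 10 through 14. The break lies between carbons 9 and 10.

Finally, test the alternative. The 11-isomer would give 89 and 259, with loss of acetic acid leading to 199. That pattern does not match our prominent ions.

We therefore report 9-tetradecenyl acetate. If you also need its geometry, compare the untreated sample's retention time with cis and trans standards. Its double bond position is settled by the spectrum we already have.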